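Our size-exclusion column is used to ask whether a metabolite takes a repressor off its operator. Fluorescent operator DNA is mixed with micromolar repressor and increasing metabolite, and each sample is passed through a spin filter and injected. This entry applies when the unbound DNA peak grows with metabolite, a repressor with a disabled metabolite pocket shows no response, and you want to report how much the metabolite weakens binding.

The unbound peak cannot answer this alone. Precipitated protein carries DNA onto the spin filter, so a metabolite that prevents precipitation enlarges the peak even at constant affinity. The mutant does not settle it, because release and solubilization both need the pocket.

1. Titrate repressor against the operator and unrelated DNA of similar length. If both vanish without giving a discrete complex peak, suspect nonspecific aggregation.

2. Account for all the DNA. With equal inputs, integrate free DNA (F), discrete complex (C), aggregate in the void volume (V), and trailing signal (S). Divide each by the total area of a DNA-only run, and calculate missing = 1 − F − C − V − S. Percentages within a run would hide whatever stayed on the filter.

3. Find the source of the extra free DNA, since the interpretation rests on this. A matching fall in C makes release plausible. Steady C with falling void or missing signal points to solubilization.

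4. Prepare unfiltered protein alone and with DNA, each with and without metabolite, and repeat with the mutant. Look for cloudiness or a pellet. Compare solution signal before and after centrifugation too, because dilute aggregates can be invisible.

5. Measure affinity in centrifuged solution, for example by microscale thermophoresis, so that precipitation is not counted as binding. Run full titrations with no ligand, saturating metabolite, and a nonbinding analogue. If spinning removes much material, the nominal concentrations are wrong, so lower the protein or adjust salt or detergent.

6. Divide Kd with metabolite by Kd without it. Report weakening only if the change clearly exceeds replicate uncertainty and the analogue's effect, which reflects changes unrelated to the pocket.

How often precipitation misleads is not known. The unbound peak remains usable when binding is specific, aggregates are absent, signal is conserved, and lost complex explains the gain. Unchanged affinity still allows regulation in cells through other sites or partners.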